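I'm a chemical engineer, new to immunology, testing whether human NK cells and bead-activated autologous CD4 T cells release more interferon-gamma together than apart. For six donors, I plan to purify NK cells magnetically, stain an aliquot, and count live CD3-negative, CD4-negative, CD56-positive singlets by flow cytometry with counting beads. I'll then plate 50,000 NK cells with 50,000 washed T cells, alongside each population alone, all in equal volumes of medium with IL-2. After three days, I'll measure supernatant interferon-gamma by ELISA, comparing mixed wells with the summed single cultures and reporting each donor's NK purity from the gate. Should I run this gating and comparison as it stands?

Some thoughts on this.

What has to hold for the ELISA to answer this question? The gate must count the NK cells going in. The mixed and single wells must receive matching cells. The supernatant must then reflect what they released.

Could the CD4 exclusion discard real NK cells? Some NK cells can display CD4 after activation, so I would hesitate to use this gate after three days of coculture. But here the aliquot is stained before mixing. Fresh blood NK cells are overwhelmingly CD4-negative, so any loss should be small. The CD3 exclusion also removes CD56-positive T cells. Purity should be meaningful as a fraction of all live singlets.

Could carryover fake an increase? Washing removes most interferon-gamma made during activation. Any remaining cytokine or activation beads enter both the mixed wells and the T cell wells, so the sum largely accounts for them. The response to added IL-2 is likewise covered by the single cultures.

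Is adding the two concentrations fair? The volumes are equal, and each population keeps its cell number, so yes. Mixed wells do hold twice as many cells. Still, 100,000 cells is an ordinary load for three days, and nutrient competition would tend to shrink an increase.

What if NK cells kill some activated T cells, or T cells supply extra IL-2? Either could happen, but both are real consequences of putting them together. The ELISA cannot say which cell made the cytokine. Does that matter? No, because the question concerns total release, and each donor provides a paired comparison.

I am fairly confident the design measures what you want. Run the gating and comparison as planned.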